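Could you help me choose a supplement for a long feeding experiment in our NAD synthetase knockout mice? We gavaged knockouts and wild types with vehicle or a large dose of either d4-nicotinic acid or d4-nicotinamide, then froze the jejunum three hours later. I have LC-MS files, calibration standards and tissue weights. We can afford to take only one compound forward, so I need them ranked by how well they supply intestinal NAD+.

The customary ranking uses labeled NAD+, which could make you discard a precursor that works. Nicotinic acid can become nicotinic acid riboside (NAR), and BST1 can replace its labeled base with endogenous nicotinamide. The resulting nicotinamide riboside (NR) makes unlabeled NAD+ without the synthetase.

Rank by pool expansion instead.

1. Convert NAD+ M+0 through M+4 to pmol per mg, correcting for natural abundance.
2. For each compound and genotype, calculate Δ = mean(dosed) − mean(vehicle) for unlabeled, labeled and total NAD+, with confidence intervals.
3. Compare the compounds on knockout Δtotal, however little label they deliver.
4. Assign routes afterward. For nicotinic acid, a positive Δtotal close to ΔM+0, with more labeled NAR and unlabeled NR, supports exchange. A mainly M+3 gain in wild types confirms that the tracer works.

Before committing, repeat the comparison at your feeding dose. Evidence for this bypass is limited to large oral doses, and BST1 needs roughly millimolar NAR to work efficiently, so the ranking may change when the compounds are in chow.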